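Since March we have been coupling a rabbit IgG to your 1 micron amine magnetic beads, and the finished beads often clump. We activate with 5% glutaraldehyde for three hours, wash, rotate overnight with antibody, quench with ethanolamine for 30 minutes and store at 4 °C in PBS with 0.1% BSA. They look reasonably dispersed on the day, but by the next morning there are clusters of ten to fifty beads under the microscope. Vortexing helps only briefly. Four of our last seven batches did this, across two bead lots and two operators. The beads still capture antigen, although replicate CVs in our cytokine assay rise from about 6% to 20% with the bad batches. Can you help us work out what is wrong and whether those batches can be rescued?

The likeliest cause is covalent bridging between beads. Glutaraldehyde can link amine beads directly, and one IgG can join two activated beads, especially when antibody is scarce or beads are packed together. Aldehydes surviving a short quench can also react with BSA in storage, which fits your overnight clumping.

For the next batch, add well-dispersed beads to the glutaraldehyde, wash thoroughly and keep magnet time short. Add the activated beads to excess antibody, starting around 50 to 100 µg per mg of beads, at 1 to 2 mg beads per mL. Quench with 0.2 M ethanolamine, pH 8, for two hours. Including 10 to 20 mM sodium cyanoborohydride makes the links and caps permanent, but needs a fume hood and separate waste kept away from acid. Store with 0.05% Tween 20 added.

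The other possibility is noncovalent sticking. To distinguish them, bath sonicate a bad aliquot for 30 to 60 seconds in buffer with 0.05% Tween 20. If it disperses and stays dispersed overnight, treat the rest likewise and recheck capture and CVs. Clusters that survive are probably covalent, and I would replace those batches for quantitative work.

Split the next batch between the old and new quench, checking microscopically after each step and the next morning. If both clump, switch to carboxyl beads with two-step EDC/sulfo-NHS coupling.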